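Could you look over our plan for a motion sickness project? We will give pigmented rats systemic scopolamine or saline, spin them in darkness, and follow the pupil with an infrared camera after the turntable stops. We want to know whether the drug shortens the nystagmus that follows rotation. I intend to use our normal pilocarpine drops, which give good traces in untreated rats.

A quick analysis could mistake lost tracking for shortened nystagmus. Scopolamine blocks the muscarinic receptors through which pilocarpine works, so treated pupils may remain too large even with extra drops.

Reduce the opposing adrenergic pull as well. Apply brimonidine 0.2%/timolol 0.5%, whose brimonidine curbs noradrenaline release, and then your pilocarpine. Do this for every rat in every session, including saline controls, so that only the injection differs.

This advice comes from limited experience in mice. Establish the dose in a few scopolamine-treated rats in darkness, checking pupil size and watching for sedation.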